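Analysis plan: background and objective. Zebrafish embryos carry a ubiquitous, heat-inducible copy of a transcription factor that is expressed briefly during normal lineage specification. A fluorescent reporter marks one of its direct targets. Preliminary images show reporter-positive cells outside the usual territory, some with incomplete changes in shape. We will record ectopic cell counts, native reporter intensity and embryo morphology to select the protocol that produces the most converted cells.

The primary comparison will be ectopic cells per embryo after one, two or four pulses, with identical starting and imaging ages. Pulse number will be categorical. A rising or saturating dose curve is unsuitable because repetition can abolish the response, even at a direct target. For Etv2 in fast muscle, one shock should give robust signal, and four given 12 hours apart essentially none.

Beforehand, single pulses at different ages will define competence, and a time course will establish factor clearance and reporter onset. Every arm will include equally heated siblings without the inducible transgene.

Native signal loss or edema confined to carriers will be read as harm from the factor. Cell tracking, apoptosis staining and later imaging will separate death from delay. Conversion will require lineage confirmation and function, such as perfusion.

Evidence for this reversal is qualitative and limited to one factor and spacing, so our comparison will decide the schedule. We will also assess early and mature markers under continuous induction, with and without withdrawal, since sustained ETV2 can convert cultured human cells.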